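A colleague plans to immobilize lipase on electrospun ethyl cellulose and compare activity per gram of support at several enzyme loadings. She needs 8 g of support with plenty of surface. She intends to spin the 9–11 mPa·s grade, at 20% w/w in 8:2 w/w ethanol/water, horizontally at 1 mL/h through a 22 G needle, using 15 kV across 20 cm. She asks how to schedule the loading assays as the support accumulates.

Before scheduling any assays, she should turn the needle downward and try 150 mL/h. Her present settings would spend days producing solid, beaded fibers. At the fast rate, the same solution gives about 4 g in ten minutes, and the fibers are porous, with nearly triple the surface area. They are also thicker and somewhat weaker. Direction matters, since pores only begin to form in horizontal spinning at that rate.

She should work in a fume hood near 25 °C and 40% humidity, collecting for ten minutes apiece at 1, 30 and 150 mL/h and checking that the pump keeps moving. A broken jet at 30 is no reason to quit, as it becomes continuous at 150. Once dried, the fast deposit should show separate fibers without beads and weigh roughly 80% of the polymer fed. A wet or fused deposit calls for a recipe check and 100 mL/h, then slow feeding if that fails too.

Only her assays can tell whether the extra surface raises lipase activity. If the fast deposit passes inspection, she should pool two or three short runs and test every loading on that one lot.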